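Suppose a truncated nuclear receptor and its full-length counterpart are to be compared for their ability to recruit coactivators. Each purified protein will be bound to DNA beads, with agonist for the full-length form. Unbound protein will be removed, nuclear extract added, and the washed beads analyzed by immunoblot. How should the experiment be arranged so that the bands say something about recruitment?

Let S(x) be the coactivator signal at receptor input x. Beads without receptor give S(0), so recovery is C(x) = S(x) − S(0).

Loading both forms generously assumes that C rises and then levels off. That assumption fails for the androgen receptor variant ARv7 on naked DNA in HeLa extract. For unknown reasons, about four times its best input recovers less coactivator, even with unbound receptor removed, while agonist-bound full-length receptor tolerates more protein. A small C can therefore mean either weak recruitment or excess input, which is reason to check other receptors.

Separating these possibilities requires the curve. For each isoform, run the entire pulldown at 0, x/4, x and 4x, blotting for a known coactivator and retained receptor, R. Extend the range if C is still improving at either end, and confirm any fall with a second preparation.

Receptor leaves the beads during incubation and washing, so normalize to R after the last wash. Although this approach is not shown to be more accurate than matched loading, it is workable. Use each isoform's peak or lowest plateau input, and report both C and C/R.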